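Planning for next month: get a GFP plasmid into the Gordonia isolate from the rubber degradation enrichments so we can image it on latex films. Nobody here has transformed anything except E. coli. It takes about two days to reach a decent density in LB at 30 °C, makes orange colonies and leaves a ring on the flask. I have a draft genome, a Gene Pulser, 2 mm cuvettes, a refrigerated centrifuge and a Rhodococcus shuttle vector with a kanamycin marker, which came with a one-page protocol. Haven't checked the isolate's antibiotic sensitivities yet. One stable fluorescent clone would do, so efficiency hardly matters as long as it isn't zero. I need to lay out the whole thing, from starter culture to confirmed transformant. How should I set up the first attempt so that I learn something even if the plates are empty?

Start with the Rhodococcus protocol, with controls that separate cell death, failed selection and failed uptake.

1. Plate the isolate on kanamycin at 0, 25, 50, 100 and 200 µg/mL. Use the lowest concentration that stays clear for a week. Check that your replicon and GFP promoter suit Gordonia.
2. Dilute a two-day starter into 50 mL LB with 0.05% Tween 80 to limit clumping, with and without 1% glycine. Harvest at OD600 0.5 to 0.8.
3. Split each culture before chilling. Wash three times in 10% glycerol, half ice-cold and half at room temperature. That ring suggests sticky cells, and cold can clump some soil actinomycetes, probably shielding them from DNA. Yours may differ, so compare clumping under the microscope. Resuspend each in 0.25 mL, chill equally and use immediately.
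4. Pulse 80 µL of each with 0.5 to 1 µg of salt-free plasmid at 2.5 kV, 25 µF and 200 Ω, expecting about 5 ms. Include a no-DNA pulse and, if obtainable, a transformable Rhodococcus.
5. Recover in 1 mL LB for 4 to 6 hours at 30 °C. Plate on kanamycin, with dilutions of pulsed and unpulsed cells on plain LB. Allow seven days.
6. Restreak, confirm by PCR, compare fluorescence with wild type, and check retention without kanamycin.

If plates are empty, repeat with whichever wash clumped less. If survival is poor, lower the voltage. No-DNA colonies mean selection needs tightening. Good survival without transformants suggests restriction, poor uptake or an incompatible replicon. Check your genome for restriction systems and try plasmid from dam/dcm-negative E. coli, then another replicon or conjugation from S17-1 with an oriT vector.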